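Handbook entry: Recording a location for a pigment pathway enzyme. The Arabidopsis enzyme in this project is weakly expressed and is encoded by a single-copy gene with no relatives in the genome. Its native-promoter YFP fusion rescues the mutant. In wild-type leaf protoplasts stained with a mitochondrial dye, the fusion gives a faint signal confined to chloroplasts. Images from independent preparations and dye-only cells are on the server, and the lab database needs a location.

1. Keep wild type as the background. Imaging in a knockout matters when an abundant, redundant paralog might conceal a compartment, but this gene has no paralog.
2. Set the threshold from the dye-only cells, because chloroplast autofluorescence can resemble faint YFP.
3. Confirm overlap with chlorophyll in single optical sections, because projections can superimpose separate structures.
4. Count positive cells in each preparation to establish that the pattern repeats.
5. Enter "detected in chloroplasts," with the promoter, genotype and cell type, so that readers know what was tested.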